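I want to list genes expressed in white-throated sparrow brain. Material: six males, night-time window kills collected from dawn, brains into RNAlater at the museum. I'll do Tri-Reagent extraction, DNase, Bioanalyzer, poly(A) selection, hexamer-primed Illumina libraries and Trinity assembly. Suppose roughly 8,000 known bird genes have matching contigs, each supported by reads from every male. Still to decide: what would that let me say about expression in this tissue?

I could say that roughly 8,000 identifiable genes are expressed in the brain of male white-throated sparrows, with transcripts detected in all six birds. That is a sound catalogue, and a minimum count.

Contigs matching known bird genes establish identity, and reads from every male show that the list does not depend on one unusual individual. DNase treatment and poly(A) selection make genomic DNA an unlikely source of the signal.

The birds may have lain for hours before preservation, so could RNA decay undermine this? Poly(A) selection of broken RNA retains the tail-bearing pieces, and hexamer priming cannot restore the 5′ portions already lost. I might therefore see coverage leaning towards 3′ ends and some incomplete contigs, with the Bioanalyzer traces indicating how much to expect. That would matter for recovering full-length isoforms or comparing abundance between genes. For a presence list, though, I only need enough sequence to recognize each gene, and these 8,000 have already met that requirement. Decay could cost me some rare or poorly matched transcripts, but it would not create matching sequence from silent genes in six separate birds.

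I will report these as genes consistently detected in male brain, without treating unlisted genes as unexpressed. The list and its contigs can then be used for functional annotation and for choosing candidates for later expression studies.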